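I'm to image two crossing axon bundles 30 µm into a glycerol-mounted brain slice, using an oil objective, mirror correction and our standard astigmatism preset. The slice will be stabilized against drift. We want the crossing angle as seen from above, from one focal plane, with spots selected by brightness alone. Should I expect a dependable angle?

Movement could smear the bundles, but stabilization covers that. I also notice a surface setting being used deep in a specimen, where aberrations surviving correction can weaken a height signal carried by spot shape. Here, higher-order spherical aberration may well make spots rounder and compress z.

To mislead me, though, that error must enter the calculation. It would spoil a bundle's tilt or a stitched volume, and those would call for astigmatism increased with depth by simulation. My angle uses only x and y, and no spot is accepted or rejected by its height. Squeezing z leaves that projection unchanged.

I expect a dependable angle. I'll correct as usual, keep the preset, and fit a direction to each bundle's lateral coordinates.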